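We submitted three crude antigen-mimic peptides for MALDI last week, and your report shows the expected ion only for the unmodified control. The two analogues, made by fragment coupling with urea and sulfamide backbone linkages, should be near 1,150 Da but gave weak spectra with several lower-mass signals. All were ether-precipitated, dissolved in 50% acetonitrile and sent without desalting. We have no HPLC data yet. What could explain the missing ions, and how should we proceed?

The likeliest explanation is incomplete fragment coupling, leaving truncated peptides. Your control survived the same workup, which makes salts alone less likely, but these spectra cannot establish that the products are absent. Linkage breakdown during acid cleavage, ion suppression and fragmentation in the instrument are also possible.

1. Compare the lower masses with your predicted truncations, including capped forms and sodium or potassium adducts (22 and 38 Da above the protonated ion). Chains ending just before the fragment suggest failed coupling, while pieces containing later residues suggest breakage. Discount peaks shared with a matrix blank.

2. Run all three by electrospray LC-MS, using C18, 5 to 95% acetonitrile with 0.1% formic acid, and detection at 214 nm. This is the decisive test, since real impurities generally separate, whereas instrument fragments coelute with their parent.

3. Send us desalted aliquots to rerun at lower laser power in DHB, including negative mode. Dilute to 5% acetonitrile or less before using a C18 tip, or the peptide may wash through.

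4. Check any insoluble material and saved ether washes, as the analogues may differ in solubility.

If coupling failed, repeat with two to three equivalents of fresh fragment and confirm by test cleavage before extending. If the linkage broke, try a shorter cleavage on retained resin first.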